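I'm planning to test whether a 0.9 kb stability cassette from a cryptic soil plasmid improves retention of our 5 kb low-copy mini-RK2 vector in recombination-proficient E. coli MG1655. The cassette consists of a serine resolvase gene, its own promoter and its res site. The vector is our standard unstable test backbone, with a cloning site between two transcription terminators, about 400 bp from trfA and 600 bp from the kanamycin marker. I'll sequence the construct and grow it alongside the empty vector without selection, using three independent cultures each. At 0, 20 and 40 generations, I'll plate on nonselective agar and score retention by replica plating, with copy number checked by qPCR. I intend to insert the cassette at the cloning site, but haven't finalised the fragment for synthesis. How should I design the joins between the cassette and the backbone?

The cassette brings an active promoter into the vector, so the main concern at the joins is transcription running out into the backbone. If it reached trfA, it could alter copy number and change retention without any help from the resolvase. If it reached the kanamycin gene, it could alter the cost of carrying the plasmid. But your cloning site already lies between two terminators, which should contain that transcription and shield the cassette from backbone promoters. Terminators can leak, but your qPCR would reveal any substantial effect on copy number. I see no reason to add more, and repeating the existing ones would give a recombination-proficient host sequences to act on.

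The insertion is also unlikely to disrupt anything locally, since it goes into an established cloning site hundreds of bases from either gene. It does make the plasmid 18% larger than the empty control, but at low copy number I would expect that burden to be small and, if anything, to work against improved retention. It doesn't call for spacers or a stuffer control.

The spacing that matters to a serine resolvase is within the res site, where the protein binds and often regulates its own promoter. That arrangement comes with the intact cassette and doesn't depend on the joins. Orientation should not matter for resolution either. Each monomer has one res site, and a dimer formed by homologous recombination has two in direct repeat whichever way you insert it. MG1655 can form those dimers, so it gives the cassette a fair opportunity to help.

I can't predict how much retention will improve, because that depends on how much of this vector's loss comes from multimers, but I am confident that the joins need no special engineering. Order the complete 0.9 kb cassette with its native sequence and just the restriction ends or assembly overlaps you normally use for that site, then clone, sequence and run the comparison as planned.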